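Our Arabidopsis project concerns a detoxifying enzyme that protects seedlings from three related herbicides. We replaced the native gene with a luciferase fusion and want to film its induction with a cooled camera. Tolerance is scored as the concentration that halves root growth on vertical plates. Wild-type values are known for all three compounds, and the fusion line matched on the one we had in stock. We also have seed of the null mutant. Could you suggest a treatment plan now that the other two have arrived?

Begin with root assays of wild type, fusion and null, sown together on all three herbicides. An attached protein can preserve tolerance to one compound while cutting it severalfold for a close analogue. Your one match therefore cannot justify wild-type doses for the others, and injured seedlings might glow weakly enough to seem uninduced.

Use twofold steps, spanning the null's half-inhibitory concentration to twice the wild type's for the fusion. For each herbicide, calculate wild type divided by fusion, which is the tolerance lost, and fusion divided by null, which is the protection kept. Repeat small differences and report both ratios.

The line need not equal wild type to report induction, but it must stand well clear of the null on every compound. Redesign it if it does not, or if you want native enzyme activity.

Then film a dose series based on the fusion's own values, measuring roots alongside light to find each compound's useful window. Compare any mutants derived from this line with the line itself. Reduced detoxification could shift the induction curve, so check wild-type transcripts if the natural dose response matters.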